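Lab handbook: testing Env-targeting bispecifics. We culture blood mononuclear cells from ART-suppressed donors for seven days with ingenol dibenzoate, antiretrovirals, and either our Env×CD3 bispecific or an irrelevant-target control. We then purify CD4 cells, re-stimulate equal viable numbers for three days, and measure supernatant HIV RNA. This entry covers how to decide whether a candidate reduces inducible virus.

Ingenol dibenzoate is a PKC agonist, so it can itself lower the second response and hide killing, even against a matched control.

1. Include replicate vehicle and agonist-only cultures for every donor, because donors differ.
2. Divide agonist-only RNA by vehicle RNA. Flag drops exceeding replicate variation, fixing the rule beforehand to prevent bias.
3. Compare active with control bispecific. Call null results in flagged donors inconclusive, since responsive cells may already be depleted or desensitized.
4. Report everyone, pooled and grouped by flag, because the evidence is too thin to justify exclusions.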